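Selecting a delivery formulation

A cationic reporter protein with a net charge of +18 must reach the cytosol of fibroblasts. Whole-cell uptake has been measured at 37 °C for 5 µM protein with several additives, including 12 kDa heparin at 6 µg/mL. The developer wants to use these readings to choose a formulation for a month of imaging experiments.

The heparin mixture contains ten proteins per chain, although each chain holds only about three (55 charges divided by 18). Such mixtures can boost uptake severalfold, probably as endocytosed aggregates, without improving cytosolic delivery. They can also inhibit, and laboratories differ, so measure a series from 2 to 120 µg/mL.

Suspect aggregates if a gain coincides with particles in light scattering, turns into inhibition at high doses or 4 °C, and disappears with short heparin fragments. Choose the formulation only after measuring cytosolic protein separately, because whole-cell readings include endosomes.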